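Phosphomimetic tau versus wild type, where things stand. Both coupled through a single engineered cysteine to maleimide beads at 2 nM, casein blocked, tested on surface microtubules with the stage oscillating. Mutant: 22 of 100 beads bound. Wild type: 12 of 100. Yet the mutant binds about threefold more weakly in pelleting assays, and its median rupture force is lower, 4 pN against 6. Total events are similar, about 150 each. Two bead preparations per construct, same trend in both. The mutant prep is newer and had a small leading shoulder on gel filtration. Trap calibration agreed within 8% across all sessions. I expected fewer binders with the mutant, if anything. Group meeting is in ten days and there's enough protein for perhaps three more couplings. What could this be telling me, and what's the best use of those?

My first suspicion is that the mutant count includes beads that bound once and never again. Even with covalent coupling, some protein can adsorb to the blocking layer, and load probably pulls it off. That would add binders but few events, which fits the mutant's 7 events per binding bead against 12 for wild type, assuming equal recording times. Weaker binding would also lower that average, so this needs checking. Also, 22 versus 12 out of 100 gives p of about 0.09, so the excess could be chance.

If the extra beads bind repeatedly, the likeliest cause is that the older wild type has lost free cysteine to oxidation, or that the stock concentrations are off, since tau absorbs weakly at 280 nm. The binding fraction depends on coupling efficiency, so it needn't follow affinity. Mutant oligomers come next, given the shoulder, though multivalent beads should tend toward higher forces and multistep ruptures.

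Before using any couplings, recount both sets of 100, requiring at least two separate loaded events per active bead. A bead averaging seven events should rarely fail that. Recalculate forces from repeat binders, though ten stray events in 150 are unlikely to explain the lower median. Check the traces for oligomer signatures and compare events per minute, bead by bead, and forces at matched loading rates. Also run both stocks on reducing and nonreducing gels, with a PEG-maleimide shift lane. That uses a few micrograms and shows relative concentration, disulfide dimers and available cysteine. A smaller shifted fraction for wild type would support the coupling explanation.

By day four, spend two couplings on a matched pair at 2 nM. Both proteins get 1 mM TCEP for 30 minutes, then gel filtration if there's enough, or a hard spin and desalting if not. Remeasure concentrations and couple immediately at pH 7 to the same bead batch, then score blind alongside cysteine-quenched blank beads, which cost no tau but can't reveal adsorption.

If single-event beads were common, use the third portion for mutant on beads quenched beforehand, blocked and washed identically. One-off binding above the blank would support adsorption. If instead the mutant stays high among repeat binders, couple it at 1 nM to compare forces at a matched binding fraction. Otherwise, preparation or chance explains it, and the third is your spare. For group meeting, lead with the weaker binding seen in both pelleting and rupture force, if it survives the recount. Show repeat and single-event fractions separately with confidence intervals, since resolving the original difference would take over 200 beads per construct.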